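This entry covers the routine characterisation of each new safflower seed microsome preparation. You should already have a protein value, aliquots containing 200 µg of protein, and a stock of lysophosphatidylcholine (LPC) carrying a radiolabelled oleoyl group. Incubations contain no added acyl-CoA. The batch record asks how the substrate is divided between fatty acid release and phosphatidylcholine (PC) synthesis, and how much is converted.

1. Quantify the batch's LPC by TLC and gas chromatography, because this sets the dose. Expect roughly 14 nmol/mg, or 2.8 nmol per aliquot.
2. Add that much labelled LPC, since heavy dosing can favour fatty acid over PC. Evidence is sparse, so also try half to five times that amount.
3. Total the PC and diacylglycerol counts, because both probably originate in transacylation.
4. Calculate amounts using stock specific activity × added/(added + endogenous LPC). Neglecting this dilution roughly halves the answer.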